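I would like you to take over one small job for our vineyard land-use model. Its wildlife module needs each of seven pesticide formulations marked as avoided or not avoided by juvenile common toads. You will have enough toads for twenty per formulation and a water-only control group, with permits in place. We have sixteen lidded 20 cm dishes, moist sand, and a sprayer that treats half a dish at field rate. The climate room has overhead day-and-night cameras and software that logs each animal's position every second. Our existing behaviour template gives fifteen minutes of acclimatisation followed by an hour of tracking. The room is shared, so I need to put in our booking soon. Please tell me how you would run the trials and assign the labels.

Your booking depends on whether an hour can reveal a preference, so consider what would make a toad that dislikes a formulation look indifferent. After handling, it may crouch in one place or circle the wall trying to escape. Either way, 3,600 logged positions could contain almost no choices. Across twenty animals, that would average about half the time on each side, just like true indifference, and the water controls would look the same.

More animals would not cure that, and dish size is hardly the obstacle, since a juvenile can easily cross 20 cm. Time is the stronger suspect. From general knowledge, common toads do much of their moving after dark, although young ones can also be active by day. Irritation through the skin may take a while to develop too. The template therefore risks filling your model with false “not avoided” labels. Moving the hour to night would mean guessing when they choose, whereas your cameras can cover a whole cycle, and lids over moist sand should limit drying.

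Longer exposure could let a toxic formulation immobilise animals on the treated side, but the tracks would show movement falling away relative to controls. A preference for dampness could also mimic a response to the spray, which is easily removed by giving the other half an equal volume of water.

I am fairly confident that a full cycle is worth the room time, though I cannot know that the hour would fail. I would track each toad alone, once, for 24 hours after acclimatisation, with groups spread across runs and treated sides randomly oriented. Each animal supplies one value, its proportion of time on treated sand. A formulation is “avoided” if that is convincingly below both one half and the control value, allowing for seven comparisons. Otherwise it is “not avoided”, marked provisional if the estimate is too wide or the animals barely moved.

With 160 toads and sixteen dishes, that makes ten runs, so please book twelve days to allow for changeovers.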